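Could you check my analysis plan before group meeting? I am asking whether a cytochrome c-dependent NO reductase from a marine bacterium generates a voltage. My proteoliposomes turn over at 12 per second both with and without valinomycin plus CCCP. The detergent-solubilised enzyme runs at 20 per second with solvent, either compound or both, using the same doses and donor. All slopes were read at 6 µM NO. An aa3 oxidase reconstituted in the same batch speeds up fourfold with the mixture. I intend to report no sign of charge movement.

An enzyme that moves charge across a tight membrane builds a gradient that opposes its own turnover, so collapsing that gradient usually speeds it up. An unchanged rate can mislead when an ionophore also inhibits the enzyme, as valinomycin can with a quinol-dependent NO reductase. Your detergent measurements exclude this. No gradient can form in detergent, and neither compound nor their mixture changed the rate at your working doses.

Go ahead with the traces you have. Divide the uncoupled rate by the coupled rate to obtain the respiratory control ratio, here 12/12 = 1.0, and report it with the variation among replicates. You have no reason to repeat the experiment without valinomycin. Your slopes already share a low NO concentration, where substrate inhibition is unlikely to matter, and the oxidase response shows that the batch can hold a gradient.

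Describe the result as consistent with electroneutral turnover, as expected for a cytochrome c-dependent NO reductase. Keep that wording, because this assay cannot detect charge transfer when a gradient-insensitive step limits the rate.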